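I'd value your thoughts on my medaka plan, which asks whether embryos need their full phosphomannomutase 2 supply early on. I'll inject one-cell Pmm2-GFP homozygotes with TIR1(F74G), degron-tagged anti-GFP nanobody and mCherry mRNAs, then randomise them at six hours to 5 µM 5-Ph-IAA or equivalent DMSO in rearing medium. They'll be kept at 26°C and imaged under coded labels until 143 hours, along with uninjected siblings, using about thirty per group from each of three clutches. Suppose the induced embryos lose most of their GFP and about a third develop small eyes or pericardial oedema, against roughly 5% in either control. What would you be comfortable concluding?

The enzyme comes first from the mother and later from the embryo's own genes. Provided the mothers are homozygous, both supplies carry GFP. After induction, the nanobody directs the fusion to the proteasome, which normally consumes the whole chain. Some active Pmm2 could be left behind if the tag were clipped off, so fluorescence does not give an exact residual activity. However, nearly all the targeted enzyme would have to escape for there to be no depletion, which is unlikely.

The inducer also reaches tissues independently of the degron, and neither control, as described, receives it. To explain the result, it would have to raise malformations from 5% to about 33% by itself. Auxin toxicity is mainly a concern at the hundreds of micromolar used with unmodified TIR1. The F74G variant allows roughly a hundredfold less compound, so toxicity on that scale at 5 µM is improbable. Exposing some uninjected siblings would cheaply confirm this. Injection damage, nanobody binding and uninduced degradation are already represented in the DMSO group, which looks no worse than uninjected embryos.

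The reasonable conclusion is that induced Pmm2 depletion disturbs eye development or causes pericardial oedema in a substantial minority, so embryos cannot reliably tolerate losing most of their early supply. Incomplete penetrance fits variation in mRNA dose and residual enzyme. The result would not show that a modest reduction is harmful or define the sensitive period, which would require activity measurements and staggered induction.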